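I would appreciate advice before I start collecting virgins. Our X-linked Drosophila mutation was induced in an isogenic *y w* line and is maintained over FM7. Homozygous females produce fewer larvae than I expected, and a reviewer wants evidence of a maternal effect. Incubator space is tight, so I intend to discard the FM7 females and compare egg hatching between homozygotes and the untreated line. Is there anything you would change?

Keep the FM7 sisters too. An untreated inbred line can lose enough embryos to hide your effect, whereas sisters alone can overstate it by covering recessive background defects. Mate all three to one wild-type stock and compare the controls first. If they differ, DAPI-stain embryos about 50 and 90 minutes after laying and assign mitotic cycles. Find where parental embryos stall, then compare genotypes with and without that class, excluding it everywhere. Look for controls that now match and a mutant that differs from each. A mutation acting at that stage needs rescue or outcrossing.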